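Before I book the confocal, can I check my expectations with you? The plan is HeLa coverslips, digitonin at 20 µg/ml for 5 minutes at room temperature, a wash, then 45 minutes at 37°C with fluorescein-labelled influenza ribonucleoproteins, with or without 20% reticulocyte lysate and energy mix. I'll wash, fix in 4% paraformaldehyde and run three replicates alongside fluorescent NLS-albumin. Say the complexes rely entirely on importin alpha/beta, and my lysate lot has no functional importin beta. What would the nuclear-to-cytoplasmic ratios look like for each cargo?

Both cargoes should stay largely outside the nucleus, with ratios below about one, and adding that lysate and energy should leave them at or near their no-lysate values. The exact numbers will depend on how much fluorescence sticks in the cytoplasm after washing.

Importin alpha recognizes the localization sequence, but it needs importin beta to carry the cargo through the pore. Permeabilizing and washing removes most of the cells' soluble transport factors, and your lysate can't replace that one. NLS-albumin uses the same pathway, so it fails along with the ribonucleoproteins. A little endogenous importin beta stays at the pores and may give a faint rim or a trickle of import, but I'd expect much less than with good lysate, where nuclei could be several times brighter than the cytoplasm.

Could the digitonin open the nuclear envelope and let cargo in anyway? That would take a considerably harsher treatment. Digitonin acts on cholesterol-rich membranes, the nuclear envelope has little cholesterol, and 20 µg/ml for five minutes followed by a wash is at the mild end of normal use for HeLa. Any occasional damaged nucleus would also turn up equally with and without lysate, so I don't see leakage changing your comparison. With the envelope intact, the albumin conjugate is too large to diffuse in appreciably over 45 minutes, and the ribonucleoproteins are far larger still.

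So you should see mostly dark nuclei with some cytoplasmic or perinuclear signal in all three replicates. The failure of NLS-albumin is what would tell you that the import system is at fault, and that you shouldn't blame your ribonucleoprotein preparation. A working lysate lot, or yours supplemented with recombinant importin beta, should restore nuclear accumulation of both.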